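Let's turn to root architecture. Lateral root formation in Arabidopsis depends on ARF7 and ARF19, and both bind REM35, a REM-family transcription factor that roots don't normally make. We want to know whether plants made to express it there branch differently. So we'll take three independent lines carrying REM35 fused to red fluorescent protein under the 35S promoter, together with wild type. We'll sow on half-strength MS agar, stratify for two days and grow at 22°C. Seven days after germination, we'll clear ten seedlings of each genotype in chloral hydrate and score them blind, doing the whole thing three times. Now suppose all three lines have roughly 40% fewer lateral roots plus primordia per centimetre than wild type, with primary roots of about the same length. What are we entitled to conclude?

Three independent lines agree, so we can discount insertion effects. Primary roots are of normal length, which argues against general sickness, and because we counted primordia too, the deficit isn't merely a failure to emerge. Might any abundant tagged REM protein do the same? Possibly, but that would matter only if we claimed the effect was unique to REM35 or reflected its normal role. We asked whether plants made to express it branch differently, and overexpression is the very treatment we set out to test. Interference with ARF7 and ARF19 is a plausible, untested mechanism. We can conclude that ectopic expression of tagged REM35 reduces lateral root formation, lowering density by roughly 40%.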